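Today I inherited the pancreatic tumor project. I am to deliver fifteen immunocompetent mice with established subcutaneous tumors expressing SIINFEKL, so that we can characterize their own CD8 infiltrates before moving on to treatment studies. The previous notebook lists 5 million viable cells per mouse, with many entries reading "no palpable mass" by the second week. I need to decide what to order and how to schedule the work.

I suspect early CD8 rejection, so more cells may fail too. I'll give 200 µg of depleting anti-CD8 intraperitoneally, once, at inoculation, which could secure all fifteen tumors. By week three, I expect recovered CD8 cells to infiltrate densely and carry exhaustion markers. With evidence this narrow, I'll run an isotype-controlled pilot and verify recovery in blood.

For treatment studies, I'll need undepleted treated controls and CD103 staining. Briefly suppressing the implantation response can prevent cures by radiation plus anti-CTLA4, though starting three weeks after anti-CD8 hasn't been tested.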